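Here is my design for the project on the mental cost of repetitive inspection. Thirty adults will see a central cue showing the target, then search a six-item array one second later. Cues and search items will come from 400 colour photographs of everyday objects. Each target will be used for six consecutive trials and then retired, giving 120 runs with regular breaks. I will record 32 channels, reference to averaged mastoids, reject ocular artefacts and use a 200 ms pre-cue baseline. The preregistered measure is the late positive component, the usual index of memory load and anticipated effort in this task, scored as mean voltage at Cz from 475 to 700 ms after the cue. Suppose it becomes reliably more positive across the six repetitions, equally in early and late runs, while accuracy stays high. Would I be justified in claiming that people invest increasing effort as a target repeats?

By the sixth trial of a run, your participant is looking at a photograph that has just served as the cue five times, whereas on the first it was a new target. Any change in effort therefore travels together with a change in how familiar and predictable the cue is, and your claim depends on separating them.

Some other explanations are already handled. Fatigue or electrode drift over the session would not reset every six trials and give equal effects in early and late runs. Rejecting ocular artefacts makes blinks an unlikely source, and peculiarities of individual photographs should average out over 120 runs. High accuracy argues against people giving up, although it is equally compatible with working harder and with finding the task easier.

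Before separating effort from familiarity, you need to know which wave you are scoring. With object photographs as cues, it has been found experimentally that this window can hold a frontocentral negative slow wave, where simple shapes give a late positive component. Repetition reduces that negativity, so the voltage climbs as the response gets smaller. This is an empirical pattern with modest support and no settled explanation, but it means your claim could have the direction backwards.

The result would therefore not show increasing effort. Register the measure as signed mean voltage, and make its name depend on the waveforms at Fz, Cz and Pz and the scalp map from 475 to 700 ms, all collapsed across repetitions. Call it a late positive component only if it is positive and centroparietal. If it is negative and frontocentral, describe the rise as a reduction in that wave.

Familiarity remains a possible contributor, so score the preceding N2 and N400 on their own and see whether the late change merely continues the N400 effect. Compare response times across repetitions too, since faster searches with a shrinking negativity would be compatible with inspection becoming less costly.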